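Picking colonies after yeast CRISPR is meant to recover edited cells. When the plasmid repeats its GAL1 promoter, however, big colonies are often unedited. The repeats probably recombine and remove editing machinery, freeing those cells from the expense of cutting and repair.

Passaging mammalian cells is meant to expand an edited culture. After delivery with polyethylenimine, the edited share can instead decline, probably because edited cells received the largest dose of this toxic carrier and lag behind the rest.

Both procedures reward cells that avoid a cost.

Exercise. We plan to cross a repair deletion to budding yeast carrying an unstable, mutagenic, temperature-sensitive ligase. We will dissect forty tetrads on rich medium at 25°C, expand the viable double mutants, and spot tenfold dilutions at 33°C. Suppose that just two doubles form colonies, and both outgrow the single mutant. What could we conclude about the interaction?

Solution. Only cells that survive and multiply reach this assay, and under a heavy burden those may be the ones that have evaded it. The two survivors resemble the big colonies, and expansion gives them the advantage enjoyed by lightly dosed cells. They may have regained ligase, probably through suppressors. A normally lethal combination could thus be classed as a rescue.

We cannot interpret their growth until we measure the protein. Shift both survivors, the single mutant and the wild type to 35°C for three hours, then immunoblot for ligase with a loading control. If the survivors have more than the single mutant, report restored protein and make no claim that the pathway is harmful. An unchanged blot would still allow a bypass. In either case, count the missing doubles in fresh tetrads, and backcross the survivors to see whether rescue separates from the deletion.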